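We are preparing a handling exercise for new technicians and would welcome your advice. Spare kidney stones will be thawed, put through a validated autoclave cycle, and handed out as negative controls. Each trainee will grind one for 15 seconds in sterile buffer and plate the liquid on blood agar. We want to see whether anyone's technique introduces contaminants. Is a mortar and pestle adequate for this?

Yes, keep the mortar and pestle. Brief grinding is a problem when you need to recover microbes living in a thawed stone, where it overlooks about a quarter of the stones that bead beating shows to be positive. Your stones will have been autoclaved, so they hold nothing alive to overlook. The exercise tests what trainees introduce while handling them, and grinding is part of that handling. Run it as planned, and treat any colonies as contamination to be traced through the tools, buffer, plates and technique.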